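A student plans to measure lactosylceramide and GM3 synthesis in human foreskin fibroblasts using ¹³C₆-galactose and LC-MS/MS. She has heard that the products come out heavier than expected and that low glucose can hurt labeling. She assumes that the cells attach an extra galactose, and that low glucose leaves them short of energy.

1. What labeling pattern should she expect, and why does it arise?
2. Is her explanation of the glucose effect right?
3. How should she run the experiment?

1. Most labeled lactosylceramide and GM3 will be at M+12, even with 25 mM glucose present. No extra sugar is attached. Each lipid already contains one glucose and one galactose, and both carry label. The likely route is an epimerase that turns labeled UDP-galactose into UDP-glucose.

2. Nobody knows. Lowering glucose may cost considerable labeling, but it is not settled how much, or whether the loss is in labeled amount or labeled fraction. Slower synthesis is one possibility. Another is that a sudden medium switch leaves fewer healthy cells. She can choose her medium without resolving this.

3. On the day after plating, she should supply fresh DMEM with its usual 25 mM glucose plus 2.5 mM tracer, then sample at several points from 7 to 38 hours. Because M+6 accounts for fewer than a third of the labeled molecules, she should monitor singly charged precursors both 6.02 and 12.04 above the unlabeled ion and report their sum for each lipid.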